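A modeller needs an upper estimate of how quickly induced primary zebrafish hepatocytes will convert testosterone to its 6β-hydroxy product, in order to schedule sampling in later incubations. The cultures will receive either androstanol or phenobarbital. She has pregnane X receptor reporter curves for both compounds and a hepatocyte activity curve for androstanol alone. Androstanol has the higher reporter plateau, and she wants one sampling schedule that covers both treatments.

The usual approach scales hepatocyte induction by the ratio of reporter plateaus, which wrongly assumes that one conversion factor fits every compound.

Consider how each curve arises. At concentration C, fractional response is f = C^n/(EC50^n + C^n), where EC50 is the midpoint and n is the Hill slope. Reporter signal is background + A × f, and enzyme activity is baseline + B × f. A shared receptor makes the midpoints roughly similar. However, B reflects enzyme accumulated throughout exposure in a different cell type, so B/A can vary between compounds. Hepatocytes might, for instance, cut stimulation short by clearing steroids and bile salts, although this is unproven.

B must therefore be measured. Use the reporter to place doses, extend phenobarbital to 3 mM, expose for 48 hours, confirm viability and fit each curve. Take the larger baseline + B as the upper rate.

Provisionally, expect phenobarbital's rate to be about double androstanol's, despite fish lacking the constitutive androstane receptor. If the measurement agrees, sampling times based on androstanol should be roughly halved.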